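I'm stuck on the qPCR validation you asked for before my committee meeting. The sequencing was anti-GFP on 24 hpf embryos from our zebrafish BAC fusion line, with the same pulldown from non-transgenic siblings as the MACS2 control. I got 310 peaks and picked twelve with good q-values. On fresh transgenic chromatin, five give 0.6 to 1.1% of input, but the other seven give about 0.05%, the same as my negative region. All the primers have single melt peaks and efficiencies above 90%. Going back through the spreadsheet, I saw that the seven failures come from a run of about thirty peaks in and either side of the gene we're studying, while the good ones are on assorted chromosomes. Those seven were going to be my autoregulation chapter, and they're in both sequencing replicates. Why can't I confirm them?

Those seven are most likely copy number artefacts from the BAC. Your transgenic fish carry extra copies of the gene and its flanks, so background DNA from that interval yields more reads than in the siblings, and MACS2 calls peaks in every replicate. Percent input corrects for copy number, which is why your qPCR shows nothing there.

To check, overlay the BAC's end coordinates on your peaks. I'd expect all thirty to fall inside. Then run two failed primer pairs on transgenic and sibling input, normalised to your negative region. Amplification two cycles earlier in the transgenic means about four times the copies.

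For committee, exclude the whole BAC interval, say so, and present the roughly 280 remaining peaks, with five of five tested sites validated. When there's time, sequence transgenic input, ideally saved from the original preps, and call peaks against that, keeping the sibling pulldown to filter antibody artefacts. That should help, but may not clear every false peak, so keep the interval excluded by default.

Autoregulation is still possible, but these peaks don't support it. Derive the motif from peaks outside the BAC, and retest any sharp summit inside with a strong match, provided such matches are rare across the interval. For functional evidence, perturb the factor in non-transgenic embryos and measure its own pre-mRNA with intronic primers.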